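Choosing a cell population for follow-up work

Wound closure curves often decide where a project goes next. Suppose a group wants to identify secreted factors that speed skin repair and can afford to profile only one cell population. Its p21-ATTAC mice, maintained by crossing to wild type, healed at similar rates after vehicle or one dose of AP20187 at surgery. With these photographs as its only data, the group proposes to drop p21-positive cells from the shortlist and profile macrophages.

That choice assumes the cells actually died. These carriers are heterozygous, and one copy may provide insufficient caspase. Before shortening the list, breed homozygotes and repeat the comparison with 2 mg/kg just before surgery, judging closure over days 1–3. Because laboratories disagree on the effect, verify the loss of dermal p21-positive cells by protein staining at 24 hours. If healing slows, collect cells for profiling early. Stored mRNA supplies p21 from roughly 90 minutes after injury, and the cells appear to matter much less by day 3.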